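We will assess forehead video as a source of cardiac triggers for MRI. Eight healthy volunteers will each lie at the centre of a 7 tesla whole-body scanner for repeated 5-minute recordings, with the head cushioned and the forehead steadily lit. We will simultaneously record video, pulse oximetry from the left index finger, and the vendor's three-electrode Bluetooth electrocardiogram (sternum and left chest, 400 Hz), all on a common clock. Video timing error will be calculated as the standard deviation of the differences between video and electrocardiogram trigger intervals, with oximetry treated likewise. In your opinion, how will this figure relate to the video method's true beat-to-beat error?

I start with what happens inside the volunteer during one beat. The ventricles depolarize, producing the R wave, and shortly afterwards blood surges through the aortic arch. That blood is a conductor crossing a 7 tesla field, so its ions are deflected and a voltage appears across the chest. This magnetohydrodynamic signal falls mainly over the ST segment and T wave, where at this field it can rival or exceed the R wave. It is present throughout the recording, even with no imaging running, and varies with breathing and stroke volume.

Would that be enough to matter? A constant trigger delay would cancel from the intervals, but a detector that sometimes picks the flow peak jumps by roughly 200 milliseconds. If that happened on just 2% of beats, each corrupting two intervals, it would contribute a standard deviation of about 40 milliseconds. A true video error of 20 would then read as about 45. Some volunteers may trigger cleanly, but with three chest electrodes at isocentre I expect mistriggers in others. By comparison, 400 Hz sampling contributes only about a millisecond.

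The pulse then travels to the forehead, with a transit time that varies by perhaps several milliseconds at rest. I would count that as real error for a cardiac trigger. I also note that each interval contains two timing errors, so independent jitter per trigger appears multiplied by about 1.4.

I therefore expect the figure to overstate the video's true beat-to-beat error, possibly by a lot, because it roughly combines video and electrocardiogram errors in quadrature. Oximetry will inherit the same reference error, making the two methods look more alike than they are. I would save the raw electrocardiogram, verify R peaks offline against a template recorded outside the magnet, and recalculate using unambiguous beats. I would also compare video directly with oximetry, since beats where both agree and the electrocardiogram departs point to the reference.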